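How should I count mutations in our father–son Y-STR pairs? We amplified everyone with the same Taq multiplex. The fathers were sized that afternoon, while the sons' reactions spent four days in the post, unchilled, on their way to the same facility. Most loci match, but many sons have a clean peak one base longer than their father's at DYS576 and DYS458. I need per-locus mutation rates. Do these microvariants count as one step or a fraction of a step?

Best answer: Don't count them yet. Taq left in untreated product can add a second untemplated base after normal A-tailing. During warm transit, that longer product can completely replace the true allele, so a clean peak proves little. Refrigeration only slows the process.

Reamplify the sons, size an aliquot immediately, and calculate rates from those calls. Straight after cycling, freeze the remainder at −20°C or add EDTA to about 3 mM. Avoid extra polymerase or longer final extension, which encourage the addition. Susceptibility varies by kit, so confirm the cause by checking whether only an untreated aliquot shifts over four days.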